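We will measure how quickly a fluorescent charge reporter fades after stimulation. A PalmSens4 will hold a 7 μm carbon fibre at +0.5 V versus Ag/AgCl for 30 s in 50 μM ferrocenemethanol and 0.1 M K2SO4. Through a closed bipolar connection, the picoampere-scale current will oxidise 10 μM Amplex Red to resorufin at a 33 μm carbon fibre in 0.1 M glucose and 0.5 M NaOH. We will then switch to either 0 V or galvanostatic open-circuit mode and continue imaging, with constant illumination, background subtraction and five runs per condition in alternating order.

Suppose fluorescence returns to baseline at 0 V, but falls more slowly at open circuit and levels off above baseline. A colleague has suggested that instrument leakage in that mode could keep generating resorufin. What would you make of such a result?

Let's first put a scale on the current. For a 7 μm disc in 50 μM ferrocenemethanol, the diffusion-limited current is roughly 50 pA. A leak of just a few picoamperes would therefore be a noticeable fraction of our stimulus. In galvanostatic mode, the instrument stays connected and regulates towards zero current, and an offset of that size is quite plausible. At 0 V, by contrast, the potential is clamped where ferrocenemethanol oxidation essentially stops.

Could we simply be watching stored charge drain? Electrode and cable capacitances of a few hundred picofarads, relaxing through a few tenths of a volt, supply roughly 100 pC, or a couple of seconds of stimulus. That could slow the decay, but it cannot sustain a plateau. Dissolved resorufin diffuses away from this electrode over seconds, and alkaline glucose reduces it too, so a lasting signal suggests continuing production.

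We might also suspect photo-oxidation or adsorbed dye. However, illumination is identical at 0 V, where the signal returns to baseline. Adsorbed dye that is reduced only at 0 V remains possible, though less likely.

Our colleague's explanation is therefore the likeliest, and we should not report the open-circuit curve as the reporter's intrinsic fading rate. Alternating runs would merely reproduce the offset. We should physically break the circuit after stimulation, using a low-leakage relay close to the electrode, and also image galvanostatic mode without prior stimulation. If leakage is responsible, disconnection will remove the plateau, while the unstimulated electrode should gradually brighten.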